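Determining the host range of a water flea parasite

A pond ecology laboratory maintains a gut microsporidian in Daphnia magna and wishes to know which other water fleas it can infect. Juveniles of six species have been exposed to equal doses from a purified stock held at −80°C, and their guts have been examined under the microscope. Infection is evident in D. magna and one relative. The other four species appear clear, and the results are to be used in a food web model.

Counts of infected animals arise from two things together: the susceptibility of the host and the condition of the spores. Storage at −80°C can leave a preparation able to infect a permissive host yet unable to infect a marginal one. Infection in D. magna therefore does not validate the four negatives. They must be tested with newly purified spores that have never been frozen.

1. Keep the parasite in live hosts, and arrange for test juveniles to be ready on purification day.
2. Purify the spores, filter out animals and eggs, count, and begin exposures that same day. This step matters most. A brief wait on ice is reasonable, but assume no safe storage period.
3. Divide the preparation among all species at equal doses, with D. magna and spore-free controls. Include at least two clones per species and a higher dose.
4. Run about three rounds, each from a new purification. Any staggered group needs its own fresh spores and controls.
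5. Score developing stages and spores when infection is normally clear in D. magna, and examine negative groups again later.
6. Record spore age, storage history, and the numbers infected and examined.

Positives from frozen stock remain valid. Describe a species infected only by fresh spores as weakly susceptible, and a remaining negative as "no infection detected under the stated conditions." With none infected among n animals, the 95% upper bound on the infected fraction is about 3/n, for that inoculum alone.

The evidence for this selective loss is slight and comes from nematodes, and microsporidia differ in their tolerance of cold. Its speed, its cause and whether extra spores compensate are unknown. To check a stock, assay one preparation fresh and after the intended storage time, using identical doses and clones. Include the least susceptible host that fresh spores infect, and retain it as the sensitivity control.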